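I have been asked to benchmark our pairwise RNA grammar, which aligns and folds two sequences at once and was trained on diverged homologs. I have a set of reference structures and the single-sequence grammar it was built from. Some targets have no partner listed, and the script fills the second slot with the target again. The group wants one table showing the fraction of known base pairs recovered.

That table would hide the error I most need to look for. Training may have taught the model that conservation means pairing, and a duplicated target looks conserved even in its loops. I expect it to recover as many true pairs as the parent grammar while adding false ones, costing perhaps ten points of positive predictive value (PPV).

I'll train both grammars on the same structures and run every target three ways: alone, duplicated, and with a diverged homolog where I can find one. Only the target gets scored. The table needs sensitivity (correct/reference), PPV (correct/predicted), and sensitivity/PPV, which counts predicted pairs per reference pair. If duplication lifts that last column and leaves sensitivity flat, we are overcalling. A big sensitivity drop would send me looking for a bug.

The script's fallback should also change. It should seek a partner at about 55–80% identity and otherwise use the single-sequence grammar. Support for this effect is limited and its mechanism is inferred, so our own three runs will decide what I report.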